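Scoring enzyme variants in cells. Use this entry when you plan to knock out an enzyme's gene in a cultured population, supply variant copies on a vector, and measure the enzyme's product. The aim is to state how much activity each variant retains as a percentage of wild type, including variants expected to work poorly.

1. Include both empty-vector and catalytically dead rescue arms, because their backgrounds can differ. Empty vector leaves more H3K27me3 by CUT&Tag in bulk EZH2-knockout K562 cells. Elsewhere, check for this risk, even without a paralog.
2. Change only the insert, and confirm normal expression and assembly, so signals are comparable.
3. Compare the baselines, since an inflated zero hides weak activity. If they agree, use either. If empty vector is higher, use the dead rescue.
4. Calculate 100 × (variant − baseline)/(wild type − baseline) from normalized signals, and report empty vector alongside to show any gap.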